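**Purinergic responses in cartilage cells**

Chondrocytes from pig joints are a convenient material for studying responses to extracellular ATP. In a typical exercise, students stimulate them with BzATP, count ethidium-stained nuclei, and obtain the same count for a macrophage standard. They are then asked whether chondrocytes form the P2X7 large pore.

A membrane that admits ethidium may still exclude larger cations. Even a count equal to the standard therefore cannot establish the large pore.

Assay the bulkier TO-PRO-3 beside ethidium in both cultures, including vehicle, agonist, and agonist with a selective P2X7 antagonist. Follow attached cells every few seconds for at least 20 minutes, comparing how many stain and how soon, because final counts mask slow starts. Entry of both dyes, suppressed by the antagonist, supports the pore. When the standard admits both and chondrocytes admit only ethidium, no large pore has been detected under those conditions.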